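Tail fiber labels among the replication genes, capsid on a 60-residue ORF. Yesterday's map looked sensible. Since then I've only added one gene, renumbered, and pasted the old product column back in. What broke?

Most likely the paste put the product names out of register with the genes. Your new list has one more row than the old column, so from the inserted gene onward, each gene received its neighbor's name. That would easily put the capsid label on a tiny adjacent ORF. The sequence and coordinates should be unharmed.

To confirm it, compare yesterday's file with today's by coordinates, starting at the new gene. If the labels are right before it and one row off after it, that's the cause. A single shift would only put tail fibers among the replication genes if those regions adjoin, though. If labels have moved farther, or are wrong before the insertion too, the two lists were probably in different orders. Look for a table sorted by strand or product, IDs sorted as text (gp1, gp10, gp11, gp2), or a filter left on during the paste.

Either way, save a copy of today's file and recover the names from yesterday's version. Match on stop coordinate plus strand, using XLOOKUP or a merge, since gene numbers have changed and starts may have been edited. Remember that the stop is the lower coordinate for reverse-strand genes. Only the new gene should be left unmatched, and you can name that one by hand. Transfer any notes or evidence columns the same way.

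If yesterday's file was overwritten, try the version history or the GenBank or GFF file behind the old map. Failing that, rerun the functional annotation on your current gene calls and restore your manual edits.

Before redrawing, check a few landmarks. The major capsid protein should usually be around 300 to 500 residues, the portal and large terminase roughly 400 to 700, and each should have a matching BLASTP hit. Check the last gene too, since a shifted paste leaves it blank or stale. For future edits, give each gene a permanent ID and renumber only at final export.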